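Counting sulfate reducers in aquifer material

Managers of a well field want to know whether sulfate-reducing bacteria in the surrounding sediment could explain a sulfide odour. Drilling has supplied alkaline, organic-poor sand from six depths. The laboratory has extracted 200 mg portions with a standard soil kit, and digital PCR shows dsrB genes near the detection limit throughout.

Reporting that sulfate reducers are scarce could mistake poor extraction for low abundance. Sand present during bead-beating can remove more DNA than its attached cells contribute, possibly through adsorption or shielding. Recovery can fall below one percent at ordinary loads.

Begin by washing the cells into 0.12 M sodium phosphate, pH 8, with acid-washed polyvinylpolypyrrolidone. Clear the grains at 500×g for 10 minutes, pool three such washes, and collect cells at 10,000×g for 30 minutes, keeping both spins at 4 °C. Lyse only this pellet.

The benefit is not universal. Reports conflict, sediment evidence is limited, and soil, compost and sludge often yield more with their solids returned. Test each material by adding known numbers of intact gram-positive and gram-negative cells to replicates. Using the same buffers, extract the pellet, the solids and a combination, and divide copies recovered by copies added. If combining lowers the yield below that of the pellet, exclude the sand or extract it separately. Compare native 16S yields and profiles as well, because added cells probably wash off more readily.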